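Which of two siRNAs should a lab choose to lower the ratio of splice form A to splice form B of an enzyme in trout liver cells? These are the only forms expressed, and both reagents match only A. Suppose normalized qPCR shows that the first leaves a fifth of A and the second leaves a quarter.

Let a and b be each form's level relative to control. Treatment turns A/B into aA/bB, so the ratio changes by a/b. Choosing on A alone assumes that b is the same for both reagents. In cultured mammary epithelial cells, unmatched isoforms can rise or fall depending on the siRNA, usually less than the target. In trout cells, presume neither movement nor stability.

Measure both forms and a shared region after each siRNA, with mock and non-targeting controls, in three independent transfections. Compare 0.20/b₁ with 0.25/b₂, choose the reagent giving the smaller value, and report any shift in B.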